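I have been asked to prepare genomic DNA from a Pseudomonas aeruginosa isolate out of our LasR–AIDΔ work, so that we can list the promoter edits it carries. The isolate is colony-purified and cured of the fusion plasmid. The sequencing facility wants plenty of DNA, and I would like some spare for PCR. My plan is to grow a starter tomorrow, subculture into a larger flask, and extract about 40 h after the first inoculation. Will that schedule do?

Forty hours makes me pause, because I would not run an induction that long with this fusion. When LasR–AIDΔ is being induced in the strain lacking uracil-DNA glycosylase, bulk promoter editing is greatest at roughly 24 h and falls with continued induction and passaging. That measurement is the edited fraction of a mixed population, and it is why those cultures get harvested at the peak.

This flask will hold something different. The isolate came from a single purified colony, so its edits are fixed in the chromosome of essentially every cell, with no unedited population mixed in. The plasmid is gone, so no fusion is being made. I am reading a genotype, and each edited position should read the same tomorrow or the day after. There is no peak to catch, and a time course would tell me nothing.

I will grow the starter and the large culture in plain LB, without inducer or the plasmid's antibiotic, freeze a stock, and extract the DNA at 40 h as planned.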